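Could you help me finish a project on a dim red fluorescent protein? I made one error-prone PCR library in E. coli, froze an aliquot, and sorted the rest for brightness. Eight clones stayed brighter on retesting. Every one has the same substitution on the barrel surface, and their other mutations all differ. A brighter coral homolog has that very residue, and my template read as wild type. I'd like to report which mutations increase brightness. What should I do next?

Start with the frozen aliquot, because the barrel substitution may have filled your library before you sorted it. A wild-type read can conceal a minority plasmid that later expands through a bottleneck. Neither the differing side mutations nor the coral residue excludes this.

First, spread the aliquot on ordinary antibiotic plates and sequence four colonies, choosing them by position so that color cannot sway you.

Next, tabulate every change in all twelve clones. Watch for a silent change that always accompanies the barrel substitution, which would suggest shared descent. Anything found in both sorted and unsorted clones is probably background. If the four lack the substitution, it probably wasn't dominant, but read more before claiming enrichment.

Then put the barrel substitution and your best other candidates, especially any that cluster, individually into a colony-purified, sequenced parent. Measure brightness beside that parent in fresh transformants. Where a candidate does nothing alone, try it with the barrel change too.

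Until those results arrive, describe the shared substitution's effect as unknown.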